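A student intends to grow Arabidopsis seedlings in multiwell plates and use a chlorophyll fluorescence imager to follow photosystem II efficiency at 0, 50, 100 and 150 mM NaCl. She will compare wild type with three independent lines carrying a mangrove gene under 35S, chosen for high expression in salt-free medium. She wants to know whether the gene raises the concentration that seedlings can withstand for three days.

Question 1. Why would overlapping dose-response curves be insufficient to reject the gene?

Answer. Expression was established only without salt. The willow transgene SmAP2-17, also driven by 35S, loses much of its transcript in Col-0 at 100 mM NaCl, and this probably hides protection. A different gene in a different assay needs checking, and fluorescence does not measure its RNA.

Question 2. What should she add?

Answer. She should harvest parallel wells on day three, at zero salt and every dose she will interpret, with three biological replicates per genotype. Using qRT-PCR with salt-stable references, she calculates ΔCt = Ct(transgene) − mean Ct(references). Retention at each dose is 2^−(ΔCt at that dose − ΔCt without salt), which she plots beside fluorescence.

Question 3. Suppose the curves overlap, and ΔCt rises by three cycles in every line at the damaging doses, well beyond replicate variation. What follows?

Answer. Only one eighth of the transcript would remain where protection was needed. She should report an inconclusive result and withhold judgement on the gene until she has lines that keep expressing it under salt.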